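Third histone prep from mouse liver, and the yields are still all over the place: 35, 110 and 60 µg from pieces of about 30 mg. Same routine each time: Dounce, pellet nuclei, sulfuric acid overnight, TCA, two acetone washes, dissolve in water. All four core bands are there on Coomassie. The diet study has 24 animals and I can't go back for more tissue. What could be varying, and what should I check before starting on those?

My best bet is variable recovery at the TCA and acetone steps. Histones often precipitate as a film up the tube wall, flakes leave with the washes, and overdried pellets dissolve poorly. Use 25 to 33% TCA for at least an hour on ice, and spin at 16,000 g for 10 minutes at 4°C, repeating after each wash. Air dry briefly, then rinse the whole wall with 100 µL of water.

Next comes uneven homogenisation. Weigh pieces frozen, mince them, fix the buffer volume and stroke count, and check nuclear release under a microscope. Disperse the nuclei completely in 400 µL of 0.2 M sulfuric acid, since clumps extract poorly.

The assay could also mislead, as histones read poorly at 280 nm. Use BCA, and first run equal fractions of your three preps on a gel. Similar bands would point to the measurement.

Otherwise, split one homogenate of spare liver into four and process them together, saving some of each acid extract. Matching extracts with differing final yields implicate precipitation or redissolving. If everything matches, look to the tissue pieces and Douncing. If TCA stays erratic, dialyse and lyophilise instead.

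Start the study once replicates agree within about 20%, balancing diets across batches and keeping half of each sample frozen if possible. Even 35 µg covers several westerns or MS.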